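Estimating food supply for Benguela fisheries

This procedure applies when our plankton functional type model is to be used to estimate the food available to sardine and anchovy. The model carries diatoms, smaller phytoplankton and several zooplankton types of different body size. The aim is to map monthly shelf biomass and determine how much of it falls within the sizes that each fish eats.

1. Compare shelf biomass by group with local samples, because chlorophyll can hide a wrong community. A size-structured California Current model leaves diatoms scarcest when its grazers share a low-prey refuge. If ours are realistic, keep the existing grazing.

2. If diatoms are deficient, assign each grazer T = 0.012·V^0.27 mmol C/m³, using its representative volume V in µm³. This gives coastal diatom dominance in the California model, which raising a common threshold does not. For the Benguela it is only worth a try.

3. Substitute X/(X + k)·(1 − exp(−ΛX)) for the saturation and refuge factors alone, so that the effect is isolated. Here X = max(F − T, 0), F is preference-weighted total prey, k is half-saturation and Λ = 1 m³/mmol C.

4. Rerun, and compare both versions with observed diatoms, chlorophyll, zooplankton-to-phytoplankton carbon and especially grazer sizes. Expect few large zooplankton, which matters because anchovy feed on them.

5. Adopt the change only if diatoms recover and fish prey remain realistic. Otherwise, hold the estimate and review nutrients, growth and grazing rates, prey switching and mortality.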